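Dear student,

To study socially acquired fear, researchers let mice watch others receive tones and shocks, then train the watchers. In the C57BL/6J strain, housing watchers alone from the previous day weakens their later learning. Nobody knows why.

Equally unexplained, cancer cells kept for days in low serum can almost stop forming colonies in agar, even with full serum restored. In each case, the subject's earlier circumstances reach into a standard test. Now consider your plan.

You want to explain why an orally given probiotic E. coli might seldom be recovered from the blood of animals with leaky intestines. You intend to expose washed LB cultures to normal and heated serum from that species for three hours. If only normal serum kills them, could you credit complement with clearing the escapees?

Your explanation transfers a result between populations with different pasts, and those differences can survive washing. LB is your version of the solitary cage or the low-serum dish. It may exaggerate killing, so you could credit complement with work done by phagocytes.

The analogies cannot supply that direction. It is a particular, unexplained fact that probiotic E. coli killed after LB can multiply in serum after M9 glucose. Sparse mouse evidence suggests that fecal cells resemble the M9 ones. Add a culture in M9 with 0.4% glucose, matched for growth phase, and if possible test washed, uncultured fecal bacteria from mice colonized with your strain alone. Keep complement as your leading explanation only if those cells die too.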